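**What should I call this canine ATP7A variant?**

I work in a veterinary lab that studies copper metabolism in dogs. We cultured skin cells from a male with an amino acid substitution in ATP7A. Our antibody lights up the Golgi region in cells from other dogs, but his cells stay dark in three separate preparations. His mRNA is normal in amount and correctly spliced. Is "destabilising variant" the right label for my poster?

**Best answer:** You cannot tell yet. Native ATP7A shows up mainly where it is concentrated, and even wild-type staining becomes faint when copper sends it out of the Golgi. With normal mRNA, suspect that your variant is present but scattered. That expectation comes from few human lines, so test it in your dog.

Run a Western blot with equal total protein from his cells, normal canine cells and an ATP7A-deficient control. A normal band points to failed Golgi localisation, while a reduced band makes instability plausible. Until then, write "undetected by immunofluorescence".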